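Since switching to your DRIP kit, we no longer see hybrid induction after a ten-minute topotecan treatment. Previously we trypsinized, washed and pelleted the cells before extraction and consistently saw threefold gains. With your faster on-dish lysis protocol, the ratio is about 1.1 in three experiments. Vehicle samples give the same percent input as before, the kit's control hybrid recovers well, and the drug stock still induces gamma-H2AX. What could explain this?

The likeliest explanation is that on-dish lysis captures Top1 while it is still covalently attached to DNA. Topotecan-trapped complexes reverse within minutes of drug removal, so your old trypsinization and washes gave them time to reseal. Immediate denaturing lysis leaves protein-linked nicks instead, which probably let nearby R-loops unwind during extraction. Incompletely digested protein-linked fragments can also be lost. Vehicle samples have few such nicks and the control hybrid has none, which fits their normal recovery.

To let the DNA reseal, remove the drug, rinse with PBS and give the cells 15 minutes in drug-free medium at 37°C before on-dish lysis. Treat that interval as a starting point, keep it identical across samples and report it.

The other main possibility is that the threefold gain developed during the old harvest, either because transcription resumed after washout or because the cells simply had longer to respond. That is less likely, since hybrids rise within minutes of Top1 trapping. Gamma-H2AX shows that the drug is active, but doesn't distinguish these explanations.

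I'd compare four conditions, each with a matched vehicle and all processed with the kit. After ten minutes of topotecan, lyse one dish immediately, harvest one the old way, and give one the 15-minute recovery. Leave the fourth in drug for 25 minutes and lyse it directly. Split the immediate lysate and give half an extended proteinase K digestion before purification, about 200 µg/mL overnight at 37°C. Include RNase H controls.

I'd expect recovery and the old harvest to restore induction. Digestion cannot reseal nicks, but if it works, you were losing protein-linked DNA and should add that step. If 25 minutes in drug works, response time contributes too. To confirm that the gain predates recovery, crosslink at the end of treatment and perform R-ChIP, which is ChIP of catalytically inactive RNase H1. A simpler check is to add actinomycin D during washout in both vehicle and treated dishes. A surviving gain favors preservation, although a loss is inconclusive, partly because actinomycin can itself trap Top1. If only the old harvest works, use it with fixed timing and report it as including a recovery period. If nothing works, compare the two extractions on one pellet.

Meanwhile, check your existing input Cq values. Later values per nanogram at responsive loci, only in treated samples, would suggest selective DNA loss. Hybrid unwinding would leave them unchanged.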